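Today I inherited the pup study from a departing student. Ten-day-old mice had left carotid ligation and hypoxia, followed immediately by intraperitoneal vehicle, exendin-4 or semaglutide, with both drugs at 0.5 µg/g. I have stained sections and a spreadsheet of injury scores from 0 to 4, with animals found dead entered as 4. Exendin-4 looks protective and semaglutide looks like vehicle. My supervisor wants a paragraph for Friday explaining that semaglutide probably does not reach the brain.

I cannot write that paragraph from these scores. Equal doses need not have equal side effects, and in injured neonates this much semaglutide can cause rapid, day-long hypoglycaemia and deaths where exendin-4 does not. A drug could reach the brain and protect it while also depriving it of fuel. The average would then look just like ours.

I can start today by counting deaths in each group and plotting survivors separately. A cluster of dead pups scored as 4 could be cancelling a benefit, although survivors alone cannot prove one.

The essential missing measurement is blood glucose. I need a baseline and readings at 30 minutes, 2 hours and 24 hours for both drugs and vehicle. These must come from pups that have had the injury, because healthy littermates might cope perfectly well. If levels fall, I will give 2 mg/g glucose by mouth, which is 10 mg for a 5 g pup, and recheck to see whether more is required.

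Then each drug gets its own titration. Since semaglutide lasts so long, I will try single injections of 0.1, 0.25 and 0.5 µg/g, looking for protection with normal glucose and no excess mortality.

The deciding experiment will cross vehicle, our old dose and the chosen lower dose with the presence or absence of glucose. If glucose brings out protection at the old dose relative to supplemented vehicle, I have evidence of masking. I need that comparison because the explanation is still unproven, and these doses rest on sparse evidence from one strain.

I will also take temperatures once pups are back with their mother, in case cooling flatters the drug. For my supervisor's idea, brain cAMP at 30 minutes gives an indirect test of engagement. Should glucose prove normal, I will pursue exposure, timing and sample size. Friday's paragraph will say that efficacy is unresolved and set out this retest.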